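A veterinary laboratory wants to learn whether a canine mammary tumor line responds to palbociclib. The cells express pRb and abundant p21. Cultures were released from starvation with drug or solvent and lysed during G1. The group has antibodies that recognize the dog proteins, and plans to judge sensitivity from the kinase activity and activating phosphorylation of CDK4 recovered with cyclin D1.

Start from what each antibody collects. Let B be the activity of p21-bound cyclin D1-CDK4 and F that of p21-free complexes. Washing should remove palbociclib, so a cyclin D1 precipitate reports uninhibited B + F. A p21 precipitate reports B plus other p21-bound kinase, but never F.

Without treatment, most complexes carry p21, making the assays seem equivalent. Palbociclib apparently shifts active kinase from B to F. The p21 signal then falls while the sum holds. The same accounting applies to activating phosphorylation, at T172 in human CDK4. A sensitive line could thus look resistant.

It follows that inhibition must be judged from phospho-pRb divided by total pRb in whole lysates, which records events while drug was present. Titrate on that ratio. Then precipitate cyclin D1, cyclin D3 and p21 separately, reporting CDK4 recovery, activity per CDK4, and the phosphorylated fraction from two-dimensional gels.

The shift is inferred from qualitative blots in one human line and needs checking in dog cells. Remove p21 first, then precipitate cyclin D1 to measure F directly.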